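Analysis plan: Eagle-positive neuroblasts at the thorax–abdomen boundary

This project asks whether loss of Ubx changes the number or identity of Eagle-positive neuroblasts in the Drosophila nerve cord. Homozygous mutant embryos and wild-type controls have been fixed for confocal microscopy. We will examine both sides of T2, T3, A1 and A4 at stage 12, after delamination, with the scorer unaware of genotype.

A quick tally against the four classical names would miss one thoracic cell in five and could make mutant A1 appear unchanged in number. Wild-type thoracic hemisegments carry an additional Eagle-positive neuroblast, proposed as NB3-4, which also appears in A1 without Ubx. It takes the usual position of NB3-3, so location alone would misidentify it too.

Identity will therefore rest on Msh, imaged with Eagle, Engrailed and Deadpan.

1. Count Engrailed-positive NB7-3 and NB6-4, including the abdominal glioblast.
2. Among the other Eagle-positive neuroblasts, record the Msh-negative cell as NB3-3.
3. Record Msh-positive cells as NB2-4 if anterolateral to NB3-3, or NB3-4 if immediately medial.
4. Compare genotypes by the proportion of A1 hemisegments containing that medial cell, treating embryos as replicates.

Controls should show five cells per side in T2 and T3, and four in A1 and A4. Mutant A1 should show five. Because the evidence for NB3-4 is sparse, we will measure its detection rate in control thoraxes before interpreting any absence, and retain marker scores for every cell.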